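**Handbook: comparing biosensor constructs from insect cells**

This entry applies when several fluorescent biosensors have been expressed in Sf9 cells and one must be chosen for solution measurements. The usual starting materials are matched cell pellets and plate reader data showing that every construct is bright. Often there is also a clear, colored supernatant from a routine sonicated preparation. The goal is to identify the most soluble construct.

1. Set aside the sonicated result. Aggregated sensors may still fluoresce, and sonication can disperse them into the supernatant, inflating apparent solubility.
2. Include replicate cultures, mEGFP, nonexpressing cells and ideally a known aggregator. These reveal variation, lysis failure, background and whether the assay discriminates.
3. Rock the cells in a mild detergent lysis reagent without sonicating, so that aggregates are more likely to remain pelletable.
4. Retain some whole lysate, centrifuge above 20,000 × g for 10 minutes, and resuspend the pellet in the same reagent to the supernatant's volume. This makes readings comparable.
5. Divide supernatant fluorescence by the sum of both fractions, using linear, background-subtracted values. The sum should match the whole lysate.
6. Validate before ranking, because this practice comes from experience with B-PER in E. coli, and other labs' findings are mixed. Lyse split cultures by both methods. If mEGFP extracts fully with each, a sensor that requires sonication is probably aggregating.
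7. Examine finalists by SDS-PAGE and size-exclusion chromatography, because dark protein and extractable aggregates escape this assay.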